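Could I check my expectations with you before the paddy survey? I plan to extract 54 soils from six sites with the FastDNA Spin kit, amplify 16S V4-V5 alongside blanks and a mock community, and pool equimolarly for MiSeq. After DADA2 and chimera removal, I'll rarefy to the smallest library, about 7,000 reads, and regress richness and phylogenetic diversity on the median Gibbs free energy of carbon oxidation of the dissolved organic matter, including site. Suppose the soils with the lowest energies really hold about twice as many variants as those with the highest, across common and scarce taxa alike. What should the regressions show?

I'd expect both regressions to slope downwards, with the most variants and the greatest phylogenetic diversity in the soils with the lowest Gibbs energies.

What gives me pause is the depth. A paddy soil can hold many thousands of variants, so 7,000 reads will miss much of the rare tail, and DADA2 discards singletons as well. Could that flatten the relationship? It could if the extra diversity lay almost entirely among taxa too scarce to be sampled, or if nearly every read were a new variant, so that all the libraries hit the same ceiling. But you're supposing that the doubling includes common taxa, and those are exactly the ones this depth picks up. You'd typically recover very roughly several hundred to a thousand or so variants per soil, well short of one per read, so the richer soils have room to show it.

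The size of the difference will probably shrink somewhat. With twice as many variants sharing the same reads, each is half as abundant on average, and more slip below detection. The observed ratio should therefore fall between one and two. Phylogenetic diversity should follow richness with a smaller proportional change, since many added variants share branches with those already counted.

With site in the model, the energy coefficient describes the trend among soils within a site. Any part of the gradient that lies between sites will be absorbed by the site term, so the precision of that slope depends on the spread of energies within sites. Colouring the points by site will show you how it divides up.

So your expectation holds, and rarefying to 7,000 reads won't erase a difference that broad. You should see richness and phylogenetic diversity fall as median Gibbs energy rises, with an observed contrast probably somewhat under twofold.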